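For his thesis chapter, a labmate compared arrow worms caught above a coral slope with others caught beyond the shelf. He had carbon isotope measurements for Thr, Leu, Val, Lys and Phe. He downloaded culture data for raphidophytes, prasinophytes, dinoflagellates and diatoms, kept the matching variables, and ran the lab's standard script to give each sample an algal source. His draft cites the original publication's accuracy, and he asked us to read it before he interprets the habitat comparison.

The quoted accuracy belongs to a model he did not run. The original included isoleucine, and his five variables are expected to blur diatoms into prasinophytes. The identity of the missing acid is what counts, since a five-acid set lacking Lys still resolves all four groups. His script will return labels regardless, so a real difference between diatom-supported reef worms and prasinophyte-supported offshore worms could disappear unnoticed.

The first revision is to measure that overlap, which is known from a lone library and has no reported error rate. He should build two linear discriminant models from the cultures, one using all six acids and one using his five. For each, he should subtract every sample's mean over that set, remove one redundant column, and tabulate held-out predictions against true groups.

If diatoms and prasinophytes are frequently exchanged, he should recover isoleucine from his chromatograms or rerun the extracts. Otherwise he must combine those sources and address habitat by comparing centred amino acids individually. Any remaining labels describe resemblance, and because the library omits cyanobacteria, he should flag worms far from every cluster.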